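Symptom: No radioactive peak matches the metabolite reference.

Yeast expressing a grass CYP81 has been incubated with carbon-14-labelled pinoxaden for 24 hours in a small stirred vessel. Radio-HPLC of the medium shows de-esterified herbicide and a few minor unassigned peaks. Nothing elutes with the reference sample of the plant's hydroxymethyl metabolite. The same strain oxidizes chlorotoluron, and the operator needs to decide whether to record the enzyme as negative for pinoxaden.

Likely cause: The label may have passed through the alcohol into the carboxylic acid, which is the leading candidate after a day. This last oxidation is effectively irreversible, so it can exhaust the alcohol despite yeast's aldehyde reductases. Counting only the reference window misses it.

Remedy: Overlay the entire radiochromatogram on an empty-vector run, including the minor peaks. Identify any P450-dependent peak with an acid standard, or repeat with unlabelled herbicide and fragment [M+H]+ 347.160 by LC-MS/MS. Check 333.181 and 331.165 for alcohol and aldehyde too. Score confirmed acid above background as evidence of methyl hydroxylation.

If nothing appears: Test microsomes before recording a negative. Cells that oxidize chlorotoluron can still fail to reveal activity toward another herbicide. Microsomes also give false negatives, so investigate conflicting results by using equal doses and measuring uptake.

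Limits: Acid formation is not well characterized across culture conditions, and the catalyst for the later steps is unknown. Withdraw early samples to look for alcohol, and feed the reference alcohol to empty-vector cells to test the host's contribution.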